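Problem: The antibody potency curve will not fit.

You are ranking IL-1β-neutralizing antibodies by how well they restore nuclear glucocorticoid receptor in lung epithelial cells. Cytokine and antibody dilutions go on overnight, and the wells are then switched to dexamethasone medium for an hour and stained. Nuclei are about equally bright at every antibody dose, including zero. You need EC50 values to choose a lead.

Include IL-1β and the matching antibody dilution in the dexamethasone medium, then repeat the plate. Switching to steroid alone removes the cytokine, and its overnight effect can fade within that hour, leaving the antibodies nothing to restore. Keep the pretreatment, because simultaneous addition alone also does little.

First compare antibody-free wells under continuous exposure and washout. With 5 ng/mL IL-1β and 10 nM dexamethasone, expect roughly 70% and 100% of steroid-only nuclear intensity, respectively, although cell lines may differ. Fit EC50 values only once continuous exposure gives a reproducible deficit.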